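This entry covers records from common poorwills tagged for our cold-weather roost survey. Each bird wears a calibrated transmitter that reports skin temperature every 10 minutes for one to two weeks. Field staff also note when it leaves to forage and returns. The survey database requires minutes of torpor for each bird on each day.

1. Merge each bird's valid readings across the deployment, because whole days may pass without warming.
2. Subtract 3°C from the 80th percentile to obtain its cutoff. Avoid relying on the mode or the dusk departure reading. Prolonged torpor can lower the first, and skin that still reads cool can lower the second, concealing torpor.
3. Always graph the percentile and cutoff over the record. The percentile is meaningful only when upwards of a fifth of readings are warm. If it misses the warm band, enter durations as lower bounds. An all-cold record cannot supply a reference.
4. Require two consecutive readings below the cutoff, so that isolated dips do not count.
5. Sum bout minutes from final return to next departure, or midnight to midnight for birds that stay put. Skip days missing over 60 minutes, since gaps can conceal bouts.
6. Log daily minima and rerun with a higher percentile and other margins. This rule is borrowed from bats and has not been physiologically validated, so conclusions need these checks.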